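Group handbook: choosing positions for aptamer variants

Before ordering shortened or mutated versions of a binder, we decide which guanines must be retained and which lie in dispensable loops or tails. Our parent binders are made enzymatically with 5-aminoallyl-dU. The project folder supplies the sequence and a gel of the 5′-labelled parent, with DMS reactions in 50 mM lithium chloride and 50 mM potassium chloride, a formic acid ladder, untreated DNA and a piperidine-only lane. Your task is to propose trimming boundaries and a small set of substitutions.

1. Rebuild the band map before choosing variants, marking every aminoallyl-dU as X. Expect A, G and X in the acid ladder, and G and X with DMS. Unlike thymine, X yields bands in both reactions after piperidine. Each overlooked X moves subsequent DMS calls one guanine towards the 3′ end, so you could trim away part of the core.

2. Tabulate fragment lengths and locate a characteristic cluster on the gel. Destruction of residue n gives a labelled product of n−1 nucleotides. The lowest visible band is an unreliable starting point because short products may be lost.

3. Assign bands that are strong only in the ladder to A. Identify those also present in the lithium DMS lane as G or X from the sequence. Take particular care beside G-tracts, where an X can resemble an exposed guanine and make an essential tract seem expendable.

4. Reconcile the resolved ladder with the total of A, G and X, since a mismatch may signal faulty numbering. Keep X in the count even if the piperidine-only lane is blank. That control tests only whether cleavage occurs without DMS or acid.

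5. Resolve any ambiguity before ordering by probing the same sequence made with thymine. The X bands should disappear, although mobilities may differ. This check matters because X cleavage rests on a qualitative finding in a single aptamer, with no established intensity relative to G.

6. Correct for background and total lane signal, then compute 1 − (potassium intensity / lithium intensity) for each guanine. Leave X out of tract averages, since it does not report guanine N7 accessibility and can make protection look weaker.

7. Place trimming boundaries outside the protected tracts. Substitute protected guanines to test the fold and exposed ones to test likely loops. Assay each variant for binding, because exposed residues may still contact the target.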